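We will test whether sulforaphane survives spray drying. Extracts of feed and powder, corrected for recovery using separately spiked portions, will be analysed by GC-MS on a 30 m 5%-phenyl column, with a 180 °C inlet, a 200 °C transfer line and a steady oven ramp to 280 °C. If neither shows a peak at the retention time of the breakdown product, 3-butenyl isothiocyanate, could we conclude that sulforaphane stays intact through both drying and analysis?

Most reviewers would ask whether feed and powder suffer different losses during work-up, but the spiked portions provide a recovery check. My concern is that a delicate compound meets reactive conditions in a step assumed only to separate it. Such steps act on whatever is susceptible, making species that the sample never held. In some RNA sequencing libraries, for instance, byproducts carrying primer sequence pass for real tags, possibly because the copying enzyme works on the primer too.

Here the oven supplies the unintended chemistry. Sulforaphane spends minutes in the column and can decompose there by 170 °C. Product formed along the way arrives over a range of times, as a broad hump just before sulforaphane. Its normal, early position could therefore be empty while sulforaphane reads low, and you would wrongly certify the analysis on which the drying comparison rests.

Please ramp from 60 °C at 10 °C/min to 150 °C and hold for 14 minutes, or until sulforaphane has fully eluted, before going to 280 °C. The cooling elsewhere is unnecessary: a 225 °C inlet split 20:1 degrades under 1%, and a 290 °C transfer line causes no detectable loss. Before comparing feed with powder, inject a pure standard and trace m/z 113 across the entire run to confirm that there is no hump.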